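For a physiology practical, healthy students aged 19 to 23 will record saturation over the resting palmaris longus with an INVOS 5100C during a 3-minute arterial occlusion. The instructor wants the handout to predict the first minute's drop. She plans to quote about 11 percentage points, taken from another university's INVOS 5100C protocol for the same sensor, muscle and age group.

Question 1: When does a borrowed desaturation rate mislead?

It can mislead when the instrument, probe geometry or muscle changes. Forearm saturation on the time-domain hDOS, for instance, falls about half as fast as on the INVOS, or slower.

Question 2: Does that concern apply to this class?

No. Both universities use the INVOS 5100C with the same sensor and muscle in healthy young adults.

Question 3: What should the handout say?

It should predict a drop of about 11 points, with some individual variation. She should print it as planned, without correction.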